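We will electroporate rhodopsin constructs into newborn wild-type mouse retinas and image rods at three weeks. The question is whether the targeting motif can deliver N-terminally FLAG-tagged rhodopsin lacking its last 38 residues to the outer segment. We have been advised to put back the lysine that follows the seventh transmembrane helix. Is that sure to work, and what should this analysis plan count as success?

Expected outcome. For this construct in wild-type mouse rods, the fix works, but delivery is partial. With lysine and motif together, roughly a third of the protein reaches the outer segment. With the motif joined straight to the helix, the protein stays in the endoplasmic reticulum (ER), so that construct alone would wrongly score the motif as inactive.

Groups. We will compare four truncations carrying the same tag: no addition, motif only, a short native stub containing the lysine, and lysine followed by motif. Full-length rhodopsin, an untargeted membrane protein and an ER-resident protein will define efficient delivery, background distribution and retention.

Measurement. We will stain for the tag, collect unsaturated images and outline each expressing rod and its outer segment. After background subtraction, the delivered fraction is outer segment signal divided by whole-cell signal. Values will be averaged within each animal before groups are compared.

Primary comparisons. Lysine plus motif against motif only measures what the lysine contributes. Lysine plus motif against the native stub measures what the motif contributes once the lysine is present. The bare truncation supplies the baseline. We expect only the combined construct to show targeting.

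Sufficiency. We will repeat the key constructs and all references in rhodopsin-knockout rods, since delivery alongside endogenous rhodopsin does not show that a construct can travel on its own. In knockout rods, lysine plus motif stays mostly in the cell body. The two backgrounds will therefore be analyzed separately, and the rescue claim will be worded for wild-type rods.

Decision rule. Success will not require matching full-length rhodopsin. We will call the motif active in wild-type rods when lysine plus motif exceeds both the native stub and the motif-only construct, and we will plan animal numbers around a delivered fraction near one third.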